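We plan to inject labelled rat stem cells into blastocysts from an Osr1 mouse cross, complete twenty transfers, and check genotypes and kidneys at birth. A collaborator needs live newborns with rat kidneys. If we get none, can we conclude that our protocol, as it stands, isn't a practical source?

**Best answer:** Looking only at the end misses anything that arises and perishes along the way, and that could well happen here. Rescue requires roughly 30–40% rat cells in the tail, a level embryos don't tolerate past about E14.5. To ask whether kidneys ever form, you would collect at E13.5, compare kidney number with tail chimerism, and culture the organs for later stages.

But your collaborator needs live newborns. An embryo that makes kidneys and dies supplies no pup, just like one that never qualifies, so the hidden loss cannot change your answer. Count at birth as planned. If there are none, report that the protocol yielded no live rescued pups and isn't a practical source.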